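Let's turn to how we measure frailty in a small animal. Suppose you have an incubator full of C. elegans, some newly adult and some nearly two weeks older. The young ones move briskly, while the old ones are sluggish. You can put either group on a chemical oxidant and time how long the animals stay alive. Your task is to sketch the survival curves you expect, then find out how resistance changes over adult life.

Most of you will draw the youngest worms surviving longest. Yet resistance can rise before it falls. On acute juglone, day 1 adults can die sooner than day 12 adults, while day 3 adults outlast both. Test only the ends and you miss the entire decline.

First, make a prediction for each stress. For 240 µM juglone, pencil in day 3, then day 12, then day 1. For anoxia, osmotic stress or 37°C on plates, put early adults above old ones. Leave the time axis schematic. The juglone reversal comes from one laboratory, and labs disagree about early trends, so pilot your own conditions.

Second, and this matters most, sample days 1, 3, 5, 8 and 12, recording hours since the final molt. Measure decline from wherever the peak turns out to be.

Third, stagger your cohorts so that every age meets the same fresh plates together. Score hourly, with at least three biological replicates of twenty worms per age.

Fourth, give 25 µM FUdR from adulthood, because eggs hatching internally kill reproductive animals. Repeat the early juglone and heat comparisons without it, since FUdR can itself improve heat survival.

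Fifth, run heat and 2–4 mM paraquat alongside, scoring paraquat daily. Compare the rankings. A reversal peculiar to juglone tells you about that assay.

Finally, repeat any surprise before explaining it. Survival depends on both dose and defense. Young adults feed faster, and pumping counts and dye permeability can help you assess exposure, but greater juglone uptake remains untested. Defenses may also improve. In liquid, worms aged at 25°C on FUdR can gain resistance until about day 6 at 42°C and day 10 in severe peroxide. That peroxide gain persists with impaired feeding and needs SKN-1 and autophagy. Nor will a bright stress reporter settle matters, because worms that induce it strongly can still die first.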